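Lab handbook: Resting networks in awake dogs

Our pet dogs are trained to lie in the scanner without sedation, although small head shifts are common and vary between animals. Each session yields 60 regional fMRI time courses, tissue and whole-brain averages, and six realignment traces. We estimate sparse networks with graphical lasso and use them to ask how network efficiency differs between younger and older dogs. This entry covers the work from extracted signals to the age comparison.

Regress the whole-brain average out of every region before running graphical lasso. This recommendation rests on limited evidence from young adult humans, so verify it in our dogs at step 5.

1. Remove routine nuisance signals. Use drift, white matter, cerebrospinal fluid and 24 movement regressors (six parameters, six one-frame lags and the squares of both sets). This is only a start, because motion effects outlast it and survive censoring too.

2. Subtract the fitted global contribution. For regional signal x and whole-brain average g, estimate a and b by least squares and save x − a − b·g as the network input. Simply listing g as a 61st region should not be expected to alter the link between motion and graph metrics, while subtraction reduces it. The penalty may keep the added node from doing its job, but the cause is unknown.

3. Save a parallel set that skips step 2. Global regression can distort group contrasts, including those between ages.

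4. Choose penalties dog by dog to match densities across roughly 2–50%. A wide sweep matters because, in people, graphical lasso alone remains affected by motion near 5–25% and becomes fairly insensitive only beyond that. The boundaries may differ in dogs, and matching alone is no remedy.

5. Plot each metric's correlation with mean framewise displacement against density for both sets. Use a head radius suited to dogs when converting rotations. Test the gap with a paired bootstrap over animals, since both sets come from the same dogs. Anyone trialling a global node should inspect whether it connects to anything or alters regional edges.

6. Model the finished metrics as metric ~ age + mean displacement + mean connectivity, where connectivity is the dog's average correlation over all region pairs. Correction at this stage is more effective than edge adjustment. If older dogs move differently, it may also remove true age effects, so report that relationship.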